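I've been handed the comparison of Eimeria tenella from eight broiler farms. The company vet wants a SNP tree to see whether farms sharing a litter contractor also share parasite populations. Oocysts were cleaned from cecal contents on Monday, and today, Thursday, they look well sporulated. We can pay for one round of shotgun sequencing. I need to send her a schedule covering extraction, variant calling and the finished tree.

My tree needs SNPs covered on every farm, and extracting today could leave depth below 1×. Chicken and bacterial DNA probably lingers after cleaning and decays slowly. I'll schedule five weeks from harvest, shaking in 2% potassium dichromate at about 21°C, with no freezing. That could multiply nuclear coverage a few dozen times. Finished sporulation is no cue to extract, because most of the improvement comes later, and organellar reads stay minor. The timing isn't well established, so I'll follow parasite nuclear copies per nanogram by weekly qPCR and extract at the plateau.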